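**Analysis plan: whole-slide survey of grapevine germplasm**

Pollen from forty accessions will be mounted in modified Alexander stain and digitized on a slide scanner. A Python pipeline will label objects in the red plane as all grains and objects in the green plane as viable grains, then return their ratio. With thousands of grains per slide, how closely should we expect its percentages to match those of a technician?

Pipelines ordinarily apply one small-object cutoff to both planes, which risks retaining fuchsin-stained blobs that appear only in green. Wherever these are counted, we expect scores above the technician's, however many grains are scanned.

We will therefore derive two cutoffs at scanner resolution, one preserving aborted grains in red and one just beneath the smallest viable grain in green. Within each accession, we will test common and separate cutoffs against hand-counted tiles, including the most blob-rich, and view the removed objects. We will adopt separate cutoffs where agreement improves without losing viable grains, and count manually where blobs remain.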